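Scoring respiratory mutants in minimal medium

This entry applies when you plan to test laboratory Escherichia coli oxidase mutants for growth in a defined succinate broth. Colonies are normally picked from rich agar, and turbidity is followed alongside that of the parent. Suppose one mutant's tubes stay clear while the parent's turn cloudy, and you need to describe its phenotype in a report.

1. Streak mutant and parent on both rich agar and solidified succinate medium. Bordetella bronchiseptica with only the oxidase Cta1 can fail in defined broth from blood agar, yet grows after passage on that broth's agar. Your mutant might behave similarly.
2. Wash cells from each plate that yields colonies, to limit carryover.
3. Inoculate triplicate broths at matched low and high densities. Confirm these by viable counts, since equal turbidity can hide unequal numbers of living cells.
4. Follow growth for 72 hours to catch late starts.
5. Report only what you tested. You can safely write, "No growth was detected after direct transfer from rich agar." Writing "This oxidase is required for growth on succinate" on that basis goes too far, as does attributing a plate effect to gene regulation.
6. Choose the routine. If washing or more cells is enough, change the inoculum. If nothing works, report no growth under the tested conditions. If only cells from succinate agar grow, adopt that passage.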